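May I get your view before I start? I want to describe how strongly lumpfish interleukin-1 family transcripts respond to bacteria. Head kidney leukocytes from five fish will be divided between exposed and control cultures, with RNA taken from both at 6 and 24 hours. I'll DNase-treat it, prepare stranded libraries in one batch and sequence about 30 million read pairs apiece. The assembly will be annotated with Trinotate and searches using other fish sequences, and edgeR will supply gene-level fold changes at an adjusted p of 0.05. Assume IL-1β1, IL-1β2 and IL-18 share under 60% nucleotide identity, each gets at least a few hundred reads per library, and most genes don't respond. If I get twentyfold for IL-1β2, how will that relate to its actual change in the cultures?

The main question is whether sequencing could compress or inflate the ratio. Length, GC content and priming affect how efficiently a transcript is counted, but those biases largely cancel when you compare the same gene across libraries prepared together. Nothing should run out of range either. A control count of 300 has roughly 6% counting noise, and a twentyfold rise gives 6,000, only 0.02% of your library. Strongly induced genes do take reads from the rest, but edgeR's TMM normalisation corrects for this when most genes don't respond.

Reads could also be assigned to the wrong family member, blending their responses. At under 60% identity, however, a 100-base read would typically differ from the other genes at 40 or more positions, far too many for appreciable cross-mapping or merging during assembly.

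Your twentyfold should therefore reflect a real change of about twentyfold in IL-1β2 transcript abundance, averaged over the cultured leukocytes and relative to controls at the same time point. Variation among fish will probably contribute more uncertainty than the method does, so include fish as a blocking factor and go ahead as planned.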